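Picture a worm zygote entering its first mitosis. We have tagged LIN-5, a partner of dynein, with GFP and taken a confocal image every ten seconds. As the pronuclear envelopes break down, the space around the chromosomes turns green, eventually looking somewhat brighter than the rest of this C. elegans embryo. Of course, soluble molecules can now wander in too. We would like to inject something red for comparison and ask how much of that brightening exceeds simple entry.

Choose that red molecule by chemistry first. You might reach for dextran, but dextran piles up in this region, and switching sizes barely changes when. Divide by it and modest enrichment can vanish. Start with rhodamine-labeled polyethylene glycol, or PEG, that intact pronuclei exclude. The evidence favoring PEG is slim, so check that its spindle-to-cytoplasm ratio levels off near one. Then divide each channel's spindle intensity by its initial embryo intensity and, at the PEG plateau, divide protein by PEG. Anything reliably above one exceeds passive entry.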